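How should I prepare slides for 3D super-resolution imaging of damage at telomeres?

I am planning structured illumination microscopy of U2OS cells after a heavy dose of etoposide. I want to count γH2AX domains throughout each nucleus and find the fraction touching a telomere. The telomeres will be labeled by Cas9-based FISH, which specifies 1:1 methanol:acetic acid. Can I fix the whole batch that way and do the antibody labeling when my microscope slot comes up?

Fixing everything in the FISH mixture and staining later is the usual routine, but it costs about two-thirds of γH2AX foci even after heavy damage. Extracted histones are the best guess as to why. Better resolution cannot recover a missing signal.

Put the cells in prechilled methanol at −20°C for 5 minutes and wash three times in PBS. After an hour in 1% BSA at 37°C, give them primary overnight at 4°C and secondary for an hour at room temperature. Now use the fresh, cold acid mixture for 20 minutes at −20°C, wash three times, and label the telomeres. The stain survives with no crosslinker and mostly unchanged counts. Contrast does decline, so tune your segmentation on slides that have completed FISH, and recount there.

This does not play out identically in every lab. Image both orders alongside methanol alone, including a mild dose, where losses show best. I would change my advice if your acid-first slides matched the methanol ones in counts and contrast. Short of that, stain the batch before acidifying it.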